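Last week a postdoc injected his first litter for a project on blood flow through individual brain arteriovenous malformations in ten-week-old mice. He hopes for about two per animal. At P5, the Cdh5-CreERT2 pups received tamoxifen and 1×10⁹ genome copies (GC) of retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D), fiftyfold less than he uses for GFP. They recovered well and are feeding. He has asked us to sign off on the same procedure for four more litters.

The remaining litters should receive about 3×10⁷ GC per pup. His GFP dose is a poor reference because it seeks broad expression, while each malformation takes only a rare initiating event. At roughly one lesion per 1.6×10⁷ GC, he has dosed for about 60, and those pups may not reach ten weeks. They need close monitoring and an earlier endpoint. Thirtyfold less should give about two lesions and adult survival. Since supporting data are sparse, he should first confirm counts and survival with his lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC.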